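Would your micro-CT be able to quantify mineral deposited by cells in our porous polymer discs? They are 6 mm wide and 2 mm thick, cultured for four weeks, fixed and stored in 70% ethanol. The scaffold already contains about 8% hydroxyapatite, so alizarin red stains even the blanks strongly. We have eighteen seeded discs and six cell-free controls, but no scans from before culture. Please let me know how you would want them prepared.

Possibly, but I would run a pilot before committing all 24 discs. Micro-CT cannot distinguish cell-deposited mineral from the hydroxyapatite already present, so without earlier scans we would be measuring the excess over your controls. Substantial deposits should show, but four weeks of culture may add less than the variation between discs.

I suggest scanning all six controls and three or four of the seeded discs you expect to be most mineralized. Starting settings would be roughly 5 µm voxels and 45 to 55 kV with a 0.5 mm aluminum filter, calibrated against hydroxyapatite phantoms. We would compare mineral content per disc volume and its distribution with depth, using identical reconstruction and thresholds. A mineral-rich surface layer can be convincing even when the totals are close.

Please leave the discs in 70% ethanol, in individually labeled, well-sealed tubes, with the seeded face identified if possible. They can be scanned in that liquid, held still with plastic foam. Do not dry them or add contrast agents such as iodine or osmium, which would mask the mineral. Flag any already stained with alizarin, as the acidic stain can remove some mineral, and include a few uncultured discs if you have spares.

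Could you also tell me which polymer it is, and whether the controls spent four weeks in the same medium? Hydroxyapatite can nucleate mineral without cells, particularly with β-glycerophosphate present, so only medium-matched controls let you attribute a gain to the cells.

If the pilot groups overlap, I would turn to sections examined by backscattered SEM with EDS, alongside histology, to locate mineral in the cell matrix within the pores. A bulk calcium assay would face the same background problem. The scanned discs will still be usable for this, and for your next experiment, scanning each disc before seeding would make small gains much easier to detect.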